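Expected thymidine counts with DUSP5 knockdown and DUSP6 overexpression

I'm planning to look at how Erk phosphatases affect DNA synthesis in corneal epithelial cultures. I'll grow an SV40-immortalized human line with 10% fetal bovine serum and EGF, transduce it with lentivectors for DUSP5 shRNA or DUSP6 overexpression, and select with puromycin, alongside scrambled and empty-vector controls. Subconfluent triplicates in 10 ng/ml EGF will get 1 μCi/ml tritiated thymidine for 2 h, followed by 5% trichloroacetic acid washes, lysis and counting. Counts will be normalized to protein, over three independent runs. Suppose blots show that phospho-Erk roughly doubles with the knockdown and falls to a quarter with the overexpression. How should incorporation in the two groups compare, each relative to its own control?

Acid-insoluble tritium reports thymidine built into DNA during the pulse, so counts per unit protein mainly reflect the fraction of cells in S phase and their replication rate. The acid washes remove free label. Changes in thymidine uptake or nucleotide pools could affect labelling, but would have to be large and oppose the growth effect to reverse the result, and nothing here suggests that. If Erk had no influence, each group should match its own vector control, which shares its transduction, selection and medium.

The more substantial concern is SV40 large T antigen, which disables Rb and p53 and loosens the link between mitogens and S-phase entry. To erase the effects, it would have to make DNA synthesis almost independent of Erk. That is unlikely, because Erk also supports cell growth and nucleotide synthesis, and such corneal lines remain responsive to EGF. Immortalization may reduce the differences and limits extrapolation to primary cells, but it does not undermine comparisons within the line. Similarly, serum and EGF may leave limited room for an increase, while leaving ample room for a decrease.

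DUSP5 knockdown should therefore raise incorporation relative to the scrambled control, as more active Erk persists in the nucleus. DUSP6 overexpression should lower it relative to empty vector, as Erk is inactivated in the cytoplasm. The counts will probably change less than the blots, rising by less than twofold with the knockdown and falling clearly, but remaining above a quarter of control, with the overexpression.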